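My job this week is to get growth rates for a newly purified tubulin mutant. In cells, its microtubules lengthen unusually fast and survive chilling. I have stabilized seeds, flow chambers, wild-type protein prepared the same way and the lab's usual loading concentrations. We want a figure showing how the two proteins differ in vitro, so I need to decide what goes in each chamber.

Those phenotypes suggest eager assembly, so our usual loading could cause nucleation everywhere. I should begin by titrating the pure mutant downward, through a third of the usual concentrations and beyond, even though wild type does nothing there. I don't need a shared working range, because I can fit rate versus concentration separately and compare slopes. Should the entire titration fail, I'll try the less established option of a half-mutant, half-wild-type mixture against wild type at the same totals. I must choose totals where the wild-type portion cannot grow alone, and confirm it.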